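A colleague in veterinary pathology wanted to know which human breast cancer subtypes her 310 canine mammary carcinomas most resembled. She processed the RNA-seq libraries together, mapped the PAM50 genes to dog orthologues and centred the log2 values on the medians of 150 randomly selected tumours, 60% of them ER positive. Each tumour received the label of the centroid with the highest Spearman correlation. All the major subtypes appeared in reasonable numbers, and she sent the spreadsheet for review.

Some of these labels reflect which 150 dogs were drawn. A tumour lying between two centroids can cross over after a slight change in centring. With human tumours, that affects around one call in twenty despite large, ER-matched references.

She should keep her labels as provisional groups and return to the uncentred log2 matrix for all 310 animals. For each gene, she should compute one mean per group, then set the reference to the sum of the K group means divided by K. A scarce Normal-like group should be excluded from that average. Subtracting this reference from the uncentred matrix and repeating the correlations gives the final labels. Whole-cohort means respond little to the initial draw, while equal weighting keeps the largest group from setting the baseline.

Human RNA-seq calls typically settle to about 1% disagreement, but that benefit cannot be assumed in dogs. She should measure pairwise agreement across ten fresh starts and flag unstable or nearly tied cases. Even perfect agreement would not show that the human categories describe canine biology.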